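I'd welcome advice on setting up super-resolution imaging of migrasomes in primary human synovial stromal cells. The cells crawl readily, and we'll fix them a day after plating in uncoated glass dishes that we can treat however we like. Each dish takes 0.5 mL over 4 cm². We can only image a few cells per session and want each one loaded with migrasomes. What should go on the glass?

Your mention of crawling suggests a familiar line of thought: find the process known to make the thing, and encourage it. That reasoning quietly assumes there is only one such process. With two, a condition that looks unpromising for the first can still come out ahead through the second.

For you, the first is a cell moving off and leaving fibres behind. The possible second is a cell remaining in place while its edges draw inward. Shopping only among migration substrates might leave you spending sessions on needlessly sparse cells.

That second process operates in primary human marrow stromal cells. Their migrasome count at 24 hours is higher on poly-L-lysine than on fibronectin, and also higher than on collagen IV or laminins. The fibres are probably better secured. Evidence for this ranking is limited to marrow cells, so treat it as a lead.

Make 40 µg/mL solutions of poly-L-lysine and fibronectin, which will supply 5 µg/cm² in your dishes. Fix at 24 hours, stain with wheat germ agglutinin, and use an ordinary confocal to count around more than 50 whole cells per replicate. Take a coating to the super-resolution instrument once it has given the better median in three independent experiments.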